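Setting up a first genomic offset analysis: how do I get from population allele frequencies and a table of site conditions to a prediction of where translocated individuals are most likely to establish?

Fit a model of allele frequency against environment, then use it to calculate the genetic mismatch between each source and each destination. I'd start with geometric offset, using genetic.gap in the R package LEA, which fits an LFMM to account for population structure.

You'll need a populations-by-SNPs matrix and an environment table in identical row order, ideally covering 20 or more populations. Remove SNPs with minor allele frequency below 0.05 or more than about 10% missing data, and impute the remaining gaps. Choose two to four biologically relevant variables with correlations below about 0.7. Scale both sources and destinations using the source means and standard deviations.

Pick the number of latent factors, K, from a PCA scree plot, and start with all SNPs. For each destination, supply source conditions as the current environment and that destination's conditions, repeated for every row, as the new one. This builds a source-by-destination matrix in which lower offsets mean better matches. Check that rankings survive neighboring K values, and flag destinations outside the sampled conditions.

If covering the likely drivers means keeping correlated variables, joint estimates get noisy, so try one lfmm2 fit per variable. Bind the effects as columns of B and compute `mean((B %*% d)^2)` for each scaled source-to-destination difference d. This is unproven on real data, so compare rankings with a joint fit on the leading environmental PCs.

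RDA makes a useful cross-check, while gradient forest suits threshold responses if you have many populations.

Offsets give rankings rather than establishment probabilities, and they ignore habitat quality, disease and inbreeding. If you have survival data, test whether they beat plain environmental distance. Otherwise, begin with a monitored pilot using several well-matched sources.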